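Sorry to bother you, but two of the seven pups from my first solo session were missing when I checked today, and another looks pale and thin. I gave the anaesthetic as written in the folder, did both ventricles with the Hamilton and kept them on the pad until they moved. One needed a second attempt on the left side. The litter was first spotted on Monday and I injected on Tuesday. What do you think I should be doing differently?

It's no bother. My best guess is that the pups went back before they had fully recovered, then failed to feed. Dams usually eat dead or failing pups, which would explain the missing two.

Please ask the vet or animal care staff to see the pale pup now. Keep it warm and look for a milk spot, as it may need humane killing if it is cold, unresponsive or not feeding. Check the other four, search the bedding and report the losses to your supervisor.

For next time, I would work through these in order.

1. Extend the recovery. First movement is too early, so wait until pups are pink, warm, breathing regularly and wriggling strongly, often 10 to 20 minutes. Measure the pad surface, aiming for 35 to 37 °C.

2. Check that the anaesthetic instructions were written for newborns. If they describe an injectable, that becomes my main suspect, and I would ask the vet about isoflurane. Medetomidine, midazolam and fentanyl in particular can kill pups under about 48 hours old even after they wake normally, so with that mixture wait until 48 to 72 hours after the latest possible birth time. If they describe ice, avoid direct skin contact and keep total cooling under about 15 minutes.

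3. Check the injection. Typical settings are a 32 to 34 gauge needle, about 2 mm deep, with 1 to 2 µL per side given slowly. A depth stop helps. A second pass can cause bleeding, but one repeat cannot explain three affected pups.

4. Help the dam settle. Rub pups in home bedding, return them together, and look for milk spots after two to four hours and again next morning.

5. Confirm their age with daily birth checks. A litter spotted on Monday could have been only a day old by Tuesday, or three or four days old, when both cooling and targeting are harder.

Empty stomachs across the litter suggest poor recovery or nursing, whereas a swollen or bruised head suggests injury. Before the next litter, practise with dye on cadavers and have someone experienced watch your session. Early losses are common and usually fixable.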